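A threshold that suits typical cases can wipe out a whole class of real ones. In metabolite mass spectrometry, software infers a molecule's mass from several related ions. On some instruments, the default intensity filter keeps the main ion and discards its faint companions as noise, so the mass goes unassigned. The errors all land on whatever is naturally weak. Now try a prediction.

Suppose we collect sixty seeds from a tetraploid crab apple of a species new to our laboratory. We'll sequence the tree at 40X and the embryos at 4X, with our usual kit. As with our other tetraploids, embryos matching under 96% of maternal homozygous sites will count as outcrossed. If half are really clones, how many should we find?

Nearly thirty, you might say. But that threshold was fitted to other trees, and real cases with a lower baseline will fall beneath it together. Her clones could be our faint ions. We might find nearly thirty, or find none and call her entirely sexual.

That's because certain apple genotypes, sequenced shallowly, disagree even with themselves, enough to need a cutoff in the low eighties. Nobody knows why, and sharing ploidy, coverage and kit is no protection. The spectrometrist can switch the filter off, but we need ours to recognise fathers. So run one to three replicates of her own DNA at 4X with the embryos. If they agree with your other trees' replicates, keep 96%. If they fall lower, fit her cutoff separately before calling any embryo outcrossed.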